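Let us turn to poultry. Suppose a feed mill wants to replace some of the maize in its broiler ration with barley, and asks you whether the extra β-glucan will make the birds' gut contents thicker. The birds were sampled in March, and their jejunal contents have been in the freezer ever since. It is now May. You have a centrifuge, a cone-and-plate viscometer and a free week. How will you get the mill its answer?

Those two months in the freezer are what would stop a fiber chemist. Once frozen and gently thawed, a sample rich in β-glucan can run as thin as a control, so you could tell the mill that barley does nothing and be badly wrong. We suspect that the chains clump together, although that is unproven.

So thaw, mix, spin at 12,000 × g for 10 minutes, and divide the liquid between two tubes. Seal one, give it 10 minutes at 80°C, then mix and cool it. Read both at one temperature and one shear rate, and report both. Be ready for a jump of tenfold or even a hundredfold.

Do the maize samples go in the bath too? Yes, because heat alone can about double a control. Your diet effect is heated barley minus heated maize.

Remember that this tells you how much thickening you can recover, which need not be what the bird experienced. The evidence is thin and comes from pigs, so read a few fresh chicken samples, freeze them, and see how much comes back.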